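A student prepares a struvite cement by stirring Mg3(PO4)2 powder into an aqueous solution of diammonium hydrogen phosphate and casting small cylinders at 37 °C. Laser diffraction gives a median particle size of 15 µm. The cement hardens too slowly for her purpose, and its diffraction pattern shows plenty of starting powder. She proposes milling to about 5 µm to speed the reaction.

**1. Under what conditions can finer milling deprive a cement of struvite?**

It can do so in premixed, water-free glycerol pastes, which harden only as outside water moves in. Fines seem to hinder that movement, so dittmarite, with one crystal water, displaces struvite, with six, without any gain in conversion. Such pastes call for coarse powder, with about a quarter fines if injection is difficult.

**2. Is that a reason to reject her proposal?**

No. Her mixing liquid is an aqueous solution, so water surrounds the grains from the outset and has no glycerol to replace. The ordinary reasoning applies: smaller grains expose more surface, dissolve faster and generally set sooner. She should go ahead and mill.

**3. How should she carry out the change?

She should mill portions for increasing times and measure their sizes in isopropanol. Holding the solution concentration and powder-to-liquid ratio constant, she can then measure setting time and quantify the phases by Rietveld refinement. She should choose a size that sets promptly while leaving enough time to fill the moulds.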